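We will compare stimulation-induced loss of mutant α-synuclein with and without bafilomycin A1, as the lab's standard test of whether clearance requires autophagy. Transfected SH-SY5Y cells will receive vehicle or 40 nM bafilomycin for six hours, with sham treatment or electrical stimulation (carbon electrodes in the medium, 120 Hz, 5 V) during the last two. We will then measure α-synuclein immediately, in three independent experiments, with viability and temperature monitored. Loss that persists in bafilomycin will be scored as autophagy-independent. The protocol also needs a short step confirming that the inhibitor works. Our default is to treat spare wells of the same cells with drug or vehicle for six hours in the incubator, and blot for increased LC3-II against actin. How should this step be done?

Let's start with what that blot would tell us. More LC3-II after six hours means bafilomycin slowed lysosomal turnover in cells sitting in an incubator. That would catch a dead stock or an inadequate dose. But to call the loss autophagy-independent, we need the block to hold during the two hours of stimulation, and the spare wells never experience those.

Could stimulation plausibly undo it? The electrodes sit in the drug-containing medium, and 5 V is enough to drive electrochemistry, depending on the waveform and how much voltage falls at their surfaces. Oxidants and local pH changes could damage bafilomycin, and carbon can adsorb a hydrophobic compound present at only 40 nM. Normal temperature and viability wouldn't reveal either. The four-hour head start helps, since bafilomycin binds tightly and its effect can linger, but we don't know that it would last through this treatment. If lysosomes recovered, autophagic loss would resume and we'd score it as independent.

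My first thought is to move the LC3-II blot into the stimulated wells. But those cells will already have accumulated LC3-II for four hours, so the band could stay high even after the block began to fail. Stimulation might also increase LC3-II production. A strong band could therefore appear whether or not degradation had restarted, and accumulated p62 would have much the same problem.

Testing the stimulated medium on fresh cells would tell us whether free drug survived, but the original cells could remain inhibited even if it hadn't. What we need is their present state. Bafilomycin stops lysosomal acidification, so an acidity probe would report that directly. Stimulated vehicle wells would show whether stimulation itself spoils the signal, which could otherwise look like successful inhibition.

So I'd replace the incubator-only blot with a brief LysoTracker reading in matched wells from all four conditions, using the real electrodes, medium volume and timing. Add the dye as stimulation ends, without washing out or replenishing the drug, and image promptly at fixed settings. Score persistent loss as autophagy-independent only if acidic puncta remain clear in stimulated vehicle cells and are as fully suppressed in stimulated bafilomycin cells as in their sham counterparts.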